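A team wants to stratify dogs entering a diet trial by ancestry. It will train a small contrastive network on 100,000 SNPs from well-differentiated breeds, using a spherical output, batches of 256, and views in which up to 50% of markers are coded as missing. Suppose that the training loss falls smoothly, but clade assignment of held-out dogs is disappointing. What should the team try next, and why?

A model that masters its exercise and then stumbles on new cases may have found an easier exercise than was intended. Here the two versions of an input never contradict each other, since they differ only in labelled omissions. Wherever that holds, exact agreement on incidental details probably suffices for matching, and tolerance of real differences need never develop.

The incidental details in this case would be the calls that distinguish one dog from its breed mates. Recruits would then be put into the wrong strata, weakening the trial's balance. It is natural to respond by omitting more markers, but in this kind of data a ceiling of 99% does not rescue masking. That is an empirical fact, whereas the explanation is still conjecture.

The team should change the type of corruption, making random allele flips its main augmentation. With distinct breeds, this can be expected to cut the error to roughly a quarter. Every view gets its own probability, uniform between about zero and 0.99, with which each 0 or 2 is changed to 1 and each 1 to 0 or 2, equally often. Nothing in the encoding should reveal which calls were changed. Masking can stay as a later, supplementary step, and the gain should be confirmed on held-out dogs over several seeds.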